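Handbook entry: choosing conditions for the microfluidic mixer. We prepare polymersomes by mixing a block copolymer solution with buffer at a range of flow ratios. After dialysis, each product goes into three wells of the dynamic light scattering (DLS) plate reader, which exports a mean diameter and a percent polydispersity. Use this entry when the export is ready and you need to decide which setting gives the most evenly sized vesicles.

1. Use the plate only to shortlist. Percent polydispersity from a cumulant fit is 100 times the square root of the polydispersity index (PDI). It responds to stray aggregates and underweights small particles, so it can misorder similar wells, even below PDI 0.1.

2. Inspect every shortlisted product by transmission electron microscopy, because scattering can miss small spheres.

3. Collect small-angle X-ray scattering at about 1% w/w, reaching below q ≈ π/R, where R is the mid-membrane radius. The fringes starting there fade as the distribution broadens.

4. Fit a vesicle model with separate Gaussian distributions for R and membrane thickness T, so that their spreads are not confused. Fix the stabilizer's radius of gyration at Rg = √(contour length × Kuhn length/6). Include instrumental smearing, which also weakens fringes.

5. Choose by σR/R, the radius standard deviation over its mean. This is the deciding number: roughly 15% is relatively narrow, and 30% is broad.

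6. Compare 2(R + T/2 + 2Rg) with the DLS z-average to check size. Agreement does not prove uniformity.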